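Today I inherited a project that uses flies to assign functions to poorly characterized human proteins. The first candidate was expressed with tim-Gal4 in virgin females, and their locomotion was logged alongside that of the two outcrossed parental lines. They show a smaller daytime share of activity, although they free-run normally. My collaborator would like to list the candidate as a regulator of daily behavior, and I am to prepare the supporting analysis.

These records come from flies that differ from their controls in two ways: they contain this human protein, and their clock cells are making an extra protein at all. In males, even β-galactosidase or luciferase under tim-Gal4 can shift day/night activity with period and rhythm strength preserved. Normal free-running is therefore no reassurance. I cannot assume that females respond alike, so I need to measure it.

I will drive those two proteins beside our candidate, matching background, copy number and, if possible, vector and landing site. Adding the driver alone and each UAS line alone makes seven genotypes. I want about 32 females of each, recorded together for five light-dark days and at least four dark days.

My score will be (day − night)/(day + night), from each fly's mean activity, analyzed separately by lighting condition. Comparing the unrelated proteins with their parents will size the artifact. Our candidate must then differ from both proteins and its own parents by ANOVA with Tukey's test, without UAS-only differences explaining it. If the unrelated proteins reproduce its shift, I will write "no evidence of a specific effect."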